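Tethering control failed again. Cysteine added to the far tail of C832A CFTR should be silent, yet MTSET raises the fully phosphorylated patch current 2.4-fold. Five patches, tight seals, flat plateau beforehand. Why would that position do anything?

It's probably doing nothing. C832A leaves 17 native cysteines, and cytoplasmic MTSET can raise that background's current two- to threefold. I'd consider these in order:

1. The background is responding. This may not hold everywhere, so test plain C832A identically. A similar rise clears the tail. Then judge mutants against that rise, or use Cys-less CFTR, with V510A to help maturation.
2. Cloning restored C832, whose modification can stimulate CFTR. Sequence the whole insert.
3. The tail effect is real, because a flexible tail can carry the charge to distant sites. If the parent is silent and the sequence correct, try neutral MMTS on both constructs and move your control elsewhere. Avoid MTSES unless your parent tolerates it, since it can inhibit C832A strongly and irreversibly.

On those patches, apply vehicle first, then MTSET, washout and DTT. Covalent modification should survive washout and reverse with DTT, whether the cysteine is native or engineered. Hold off interpreting your other mutants until you've tested the parent.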